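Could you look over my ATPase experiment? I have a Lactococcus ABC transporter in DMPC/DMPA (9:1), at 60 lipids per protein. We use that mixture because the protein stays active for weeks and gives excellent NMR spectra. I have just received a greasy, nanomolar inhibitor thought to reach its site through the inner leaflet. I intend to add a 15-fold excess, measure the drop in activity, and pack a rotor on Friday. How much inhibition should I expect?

I would expect activity close to your solvent control. Lipids that keep a transporter healthy can still mask inhibition. A compound like yours can require a few hundred equivalents in DMPC/DMPA where about ten would do in POPE/POPG, possibly because it enters the former poorly. The evidence is too limited to promise that gap for your protein, so do the following before packing anything.

1. Split one protein batch between your current mixture and a more bacterial one, starting with POPE/POPG (4:1). Keep 60 lipids per protein in both. This comparison matters most.

2. Assay each with 1, 3, 10, 30, 100 and 300 equivalents. Keep the top point, since the curve could still be flat at 100. Give every sample an hour of preincubation at room temperature, and normalize to solvent alone in the same lipids.

3. Work out the highest possible membrane mole fraction of drug, R/(R + L), where R and L are drug and lipid molecules per protein. Your planned dose gives 15/75, or 20%, and the top dose gives 300/360, or 83%. Inhibition at that loading might come from aggregation or a damaged bilayer, so change lipids in preference to adding more drug.

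4. If the potencies differ, make protein-free vesicles of each mixture in heavy water, with about one drug per five lipids. Collect proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms. Weaker cross peaks from drug to acyl chains would support poorer penetration, though mobility also alters them. You will not learn whether headgroup, chain length or saturation is responsible, because all three differ.

5. Take forward the mixture that responds at a low dose, using the ratio you verified. Check that basal turnover and the spectral fingerprint survive, and record a fresh drug-free reference, since lipids can shift individual signals. Even closely matching spectra do not imply equal drug sensitivity.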